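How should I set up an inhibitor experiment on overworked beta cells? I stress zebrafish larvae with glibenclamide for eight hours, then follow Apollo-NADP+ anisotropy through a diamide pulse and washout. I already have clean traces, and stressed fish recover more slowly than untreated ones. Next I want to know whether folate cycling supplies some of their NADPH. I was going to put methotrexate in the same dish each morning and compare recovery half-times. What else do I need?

Change when the methotrexate goes in. Give 20 µM glibenclamide for the full eight hours, and add 50 µM methotrexate or vehicle at hour seven. Stagger the fish so that each gets both intervals.

Stress seems to enlarge the NADP+ pool while recruiting folate cycling to reduce it. A late block leaves that extra NADP+ oxidised. All-day methotrexate erases the effect, possibly by inhibiting NAD kinase so that the extra never forms. Cutting the entire treatment to an hour may leave no adaptation to detect.

Also, half-time alone will miss the answer. Expect a similar half-time but a plateau below baseline. Record five minutes of baseline, five in 10 mM diamide and ten of washout, then calculate r(20 min) − r(5 min), where r is anisotropy. Don't force the fit back to baseline.

Keep your all-day treatment as a comparison, and add unstressed controls and a final-hour 200 µM UK5099 group, which should recover more slowly. The kinase explanation rests on drugs and sensor responses, so measure NADP pools before claiming it.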